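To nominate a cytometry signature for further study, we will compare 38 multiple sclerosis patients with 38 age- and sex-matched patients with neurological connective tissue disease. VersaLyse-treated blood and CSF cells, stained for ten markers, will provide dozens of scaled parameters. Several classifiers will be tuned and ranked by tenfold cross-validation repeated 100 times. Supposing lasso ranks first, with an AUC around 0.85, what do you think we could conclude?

You could conclude that the panel carries a real signal separating multiple sclerosis from neurological connective tissue disease in this cohort, and that the lasso signature merits further study.

Dozens of parameters in 76 patients raise the question of overfitting, but lasso shrinks weak predictors and cross-validation scores held-out patients. Tuning and ranking on the same folds adds some optimism, roughly a few hundredths of AUC for several classifiers, which is far too little to turn 0.5 into 0.85. Sampling uncertainty is roughly ±0.09, however often you repeat the folds. Even allowing for both, discrimination remains good enough for a nomination. Take the most consistently selected parameters forward to an independent cohort.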